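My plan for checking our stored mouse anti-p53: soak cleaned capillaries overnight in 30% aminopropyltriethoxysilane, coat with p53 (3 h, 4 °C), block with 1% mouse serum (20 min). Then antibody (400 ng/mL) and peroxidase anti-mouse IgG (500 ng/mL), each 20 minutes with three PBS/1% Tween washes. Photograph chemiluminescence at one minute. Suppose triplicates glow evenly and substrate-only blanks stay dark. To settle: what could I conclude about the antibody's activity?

Let's work backwards from the light. It comes from peroxidase attached to an antibody that recognises any mouse IgG, and we have just blocked the wall with mouse serum. At 1%, that supplies roughly 10–100 µg/mL of IgG, some 25–250 times our anti-p53 concentration, while the surface still has vacant sites. Albumin competes, but some IgG will adsorb, and Tween washes won't reliably remove it.

Now suppose our stored antibody is dead. The conjugate still binds the blocking layer, and we get evenly glowing triplicates. Substrate-only blanks stay dark either way, since they contain no peroxidase.

Could the antibodies also stick directly to the treated glass? Some might, but after blocking and 1% Tween washes, that should be small beside specific recognition of the IgG we put there ourselves.

So we can conclude that the peroxidase and substrate work, but nothing about anti-p53 activity. We should block with IgG-free bovine serum albumin or casein and repeat, including capillaries without primary antibody, capillaries without p53 and ideally a known active antibody. Light that requires both p53 and our stored antibody would demonstrate binding. With the present serum block, we should expect a glow even when the primary is omitted.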